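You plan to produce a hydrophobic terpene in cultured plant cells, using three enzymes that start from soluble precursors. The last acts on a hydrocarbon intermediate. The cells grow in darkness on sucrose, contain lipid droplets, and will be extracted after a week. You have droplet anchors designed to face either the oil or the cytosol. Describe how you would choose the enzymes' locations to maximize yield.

Model answer: Every anchored enzyme would make a claim on the same finite area. When a resource has several uses, committing it to one leaves less for the rest. This is probably why a tagged splicing factor at low expression barely accumulates at DNA damage: most of its molecules are already employed in splicing.

Here the resource is droplet surface. Filling it with enzymes that gain little from oil could exclude the one that gains most, making anchoring look ineffective. In yeast, co-anchoring can give much less than the best single fusion, apparently for this reason. Other labs find no cost, including in plant leaves, so these cells must be tested.

I would first anchor only the last enzyme, because its substrate is the most hydrophobic, and compare both orientations with the unanchored parent. A fourth line would anchor only the first enzyme, facing the cytosol where its substrate is. After confirming localization by microscopy, I would combine only fusions that helped alone, and judge each combination against the best single fusion.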